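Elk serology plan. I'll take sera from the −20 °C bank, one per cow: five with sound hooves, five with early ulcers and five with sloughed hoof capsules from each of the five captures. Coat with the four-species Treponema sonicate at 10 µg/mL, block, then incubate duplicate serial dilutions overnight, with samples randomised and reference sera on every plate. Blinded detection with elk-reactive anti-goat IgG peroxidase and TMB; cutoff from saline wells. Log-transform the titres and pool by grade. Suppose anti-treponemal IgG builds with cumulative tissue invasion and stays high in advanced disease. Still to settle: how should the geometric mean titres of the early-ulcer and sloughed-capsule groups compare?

In an indirect ELISA, serum IgG binds the coated treponemal antigens, and the peroxidase conjugate turns that bound antibody into colour. The endpoint titre is the reciprocal of the last dilution above the cutoff, so a serum with more specific IgG can be diluted further before its signal disappears. Because dilutions are multiplicative, averaging the log titres and back-transforming gives the appropriate summary, the geometric mean.

Saline wells set a lower cutoff than negative serum would, since they lack nonspecific serum binding. That tends to raise endpoints in every grade and may give sound-hoofed cows measurable titres, but it should not reverse the ranking. IgG keeps well at −20 °C, and each capture supplies five cows per grade, so storage time and capture differences are balanced. Randomisation and reference sera handle plate variation.

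Cows with sloughed capsules have generally had deeper and longer invasion than cows with early ulcers. If IgG accumulates with that exposure and stays high, the sloughed-capsule group should have the higher geometric mean titre. The expected order is sloughed capsule, then early ulcer, then sound, with some overlap between individuals. The size of the gap cannot be predicted from the premise.

Compare log titres for the 25 cows in each group, with capture as a blocking factor, and report the sloughed-to-early ratio of geometric means with its 95% confidence interval. The ratio should exceed one.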